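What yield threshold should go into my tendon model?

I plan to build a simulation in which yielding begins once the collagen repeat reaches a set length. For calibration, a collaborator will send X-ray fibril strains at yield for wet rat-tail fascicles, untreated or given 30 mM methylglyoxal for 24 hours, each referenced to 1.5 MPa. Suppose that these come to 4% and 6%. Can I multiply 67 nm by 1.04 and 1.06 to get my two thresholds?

No, you need each group's own starting period. That treatment leaves rat-tail collagen nearly 2 nm shorter in period at your reference stress, and using 67 nm for both would build a false difference into the model.

Your calculation gives 69.7 and 71.0 nm. If the starting values were actually 67.0 and 65.2 nm, the same strains would give 69.7 and 69.1 nm. In this illustration, the ranking reverses.

Ask your collaborator for the first-frame D₀ of every specimen, and compare the groups. A shared value is acceptable only if they match within precision or differ little relative to control extension to yield.

Failing that, the first candidate for your threshold is absolute D at tissue yield, defined by a 0.2% strain offset. You can recover it per specimen as D_yield = D₀(1 + strain). Request stresses too, because treated and untreated fascicles can bear different loads at the same repeat.

Document starting period, yield period, strain and stress, and give each simulated material its own measured start and threshold.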